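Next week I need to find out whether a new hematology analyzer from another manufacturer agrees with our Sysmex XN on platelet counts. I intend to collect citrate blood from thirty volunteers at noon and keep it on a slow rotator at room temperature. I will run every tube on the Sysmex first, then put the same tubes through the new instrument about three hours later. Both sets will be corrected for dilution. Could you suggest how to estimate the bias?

Ordinarily you would average the paired differences, but your schedule mixes up instrument bias with a change in the blood. On an XN, rotated citrate reads about 10% low after 15 minutes and about 30% low after three hours. The other machine will not necessarily register the same decline, and multiplying both results by 1.1 cannot separate the effects.

Use EDTA if the comparison allows it. If citrate performance is the question, stagger the appointments. Invert each tube at collection, keep it off the rotator and run it immediately on both instruments, alternating which goes first. Apply the 1.1 factor, then plot each pair's difference against its mean and calculate the average bias.

Merely parking the batch is insufficient, as still citrate drops about 15% in three hours on the XN. Before allowing any delay, count duplicate tubes from about ten donors fresh on both machines, then recount after that delay with one rotated and one upright and still. Require an average within about 4.5% of fresh. For next week, schedule individual draws and immediate counts.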